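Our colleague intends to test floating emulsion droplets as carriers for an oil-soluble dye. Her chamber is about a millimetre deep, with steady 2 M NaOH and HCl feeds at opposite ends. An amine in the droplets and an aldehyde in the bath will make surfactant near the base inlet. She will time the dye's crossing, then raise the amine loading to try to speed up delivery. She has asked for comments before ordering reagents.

The amine may be the wrong thing to adjust. Such feeds circulate droplets in one known amine and aldehyde emulsion even when either precursor is absent, although gathering them into clusters takes the surfactant. Her cargo could simply ride that current. She should first repeat the crossing without amine, then without aldehyde, holding feeds and depth constant. Each run needs a flow pattern, a speed and a separate clustering score. She should optimise surfactant production for delivery only if both omissions clearly slow transport, and otherwise begin by varying the feeds.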